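An enzymologist would naturally assume that a purification tag harmless to a kinase is harmless to its point mutant. Yet I read that a mutant can be almost dead fused to GST and active fused to MBP, while wild type accepts both. Altered stability or dimerization may be responsible. What I take from this is that a tag's effect depends on the exact sequence carrying it.

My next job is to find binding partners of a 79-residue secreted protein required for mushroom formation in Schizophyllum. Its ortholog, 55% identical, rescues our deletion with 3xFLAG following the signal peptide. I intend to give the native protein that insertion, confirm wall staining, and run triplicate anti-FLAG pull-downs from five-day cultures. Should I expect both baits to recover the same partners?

The ortholog is my wild-type kinase, known to put up with its tag. The native protein is the untested variant, with nearly half its sequence changed. If the insertion spoils a binding surface, its partner list will come out short, and I might announce a species difference of my own making.

I can't predict that this will happen, but I can't count on matching lists. Functionally interchangeable orthologs can respond to one tag with full activity and none, and the cause isn't known. Wall staining won't help, because an inactive fusion can arrive normally.

Before any pull-down, I'll score fruiting against wild type, deletion and untagged complement, adding a single Strep version and another tag position. If none rescues, the tagged ortholog becomes my declared surrogate for staining and bait. I'll then blot wild-type fractions to check that untagged native protein occupies the same compartment.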